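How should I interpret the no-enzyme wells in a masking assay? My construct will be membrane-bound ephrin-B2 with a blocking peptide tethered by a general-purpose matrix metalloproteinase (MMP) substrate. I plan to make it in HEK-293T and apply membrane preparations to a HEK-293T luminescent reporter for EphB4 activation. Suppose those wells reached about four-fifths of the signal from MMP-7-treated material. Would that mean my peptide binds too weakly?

Best answer: Build the same construct with a 3C protease linker of equal length, and test it undigested beside your MMP version and unmasked ephrin-B2. That separates weak blocking from a linker that has been cut. Your producer and reporter cells both make MMPs, enough to turn a glycoprotein masked this way almost fully on. Experience varies among labs, so let these controls decide your case.

Load equal amounts, include a mock preparation, and work out (undigested − mock)/(unmasked − mock) for each version. Verify that the matching protease activates each one, since silence can also mean damaged protein.

If both versions give low values, proceed as you are. If both are high, strengthen the peptide. If just the MMP version is high, your peptide is fine, and you should try a marimastat dose series during production and readout, clearing the drug before MMP-7 digestion. It will cut the background down without abolishing it. If what is left still obscures your switch, keep the peptide and do both stages in HEK-293T knocked out for MMP-2, -11, -15, -16 and -17.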